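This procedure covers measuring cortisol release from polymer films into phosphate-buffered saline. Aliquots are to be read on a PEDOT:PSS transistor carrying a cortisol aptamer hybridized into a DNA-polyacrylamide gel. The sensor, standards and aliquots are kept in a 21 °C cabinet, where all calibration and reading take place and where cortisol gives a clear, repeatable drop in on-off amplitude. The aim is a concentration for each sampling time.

The cortisol response of this kind of sensor can disappear or reverse between about 20 and 35 °C. That matters when an aptamer is about to be rejected for silence, or when a calibration will be used at another temperature. Here the sensor responds clearly at the only temperature it ever works at, so an ordinary calibration at 21 °C is the right characterization.

1. Let the device settle in buffer, and pulse the gate until the on-off amplitude is steady. This gives the baseline against which the doses are measured.

2. Add vehicle alone, at the solvent concentration used in the standards. A flat trace shows that neither the solvent nor the act of pipetting produces the signal.

3. Dose a gel containing nonspecific DNA with cortisol. It should also stay flat, showing that the response depends on the aptamer.

4. Run standards from low to high, continuing until the response levels off. Immobilization can weaken apparent affinity, so the top standard may need to be well above the solution dissociation constant.

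5. Calculate each fractional drop as (baseline amplitude − dosed amplitude) / baseline amplitude, and fit it against concentration. Make a curve for each device, since amplitudes may differ between batches.

6. Restore a steady baseline, then read the aliquots in replicate with the same gate settings and waiting time. Dilute any that fall on the plateau, where the signal says little about concentration.

7. Finish with a mid-range standard to detect drift. If it falls outside the lab's tolerance, recalibrate and reread the affected aliquots.

8. Convert the drops to concentrations and correct for dilution. Report them from the 21 °C curve, treating a larger drop as more cortisol, with no measurements at other temperatures.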